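Would an inert substitute give the same result? In yeast with disturbed lipid synthesis, membrane-binding α-synuclein forms spots while soluble controls don't. However, a harmless fluorescent protein also forms spots once it is sent to the membrane.

In fly larvae, a local source of Dachsous protein appears to reorient faraway cells. Similar shifts, still unexplained, occur without the partner it needs for signalling. Both original controls lack more than the activity under test.

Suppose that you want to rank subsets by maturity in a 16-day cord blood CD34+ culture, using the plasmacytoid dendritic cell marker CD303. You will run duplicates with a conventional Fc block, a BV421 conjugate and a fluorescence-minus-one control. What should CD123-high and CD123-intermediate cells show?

Again the control drops an entire agent, so general effects will be scored as specific ones.

| Case | Control lacks | Tempting inference |
|---|---|---|
| Yeast | Membrane load | Specific clustering |
| Larvae | Transgene expression | Relayed signal |
| Culture | Whole CD303 antibody | CD303 expression |

Both subsets may look positive, suggesting two stages of maturation. Yet the intermediate signal can be mainly nonspecific, probably arising through the Fc receptor CD64, and can outlast conventional blocking.

With human IgG plus a commercial Fc blocker, expect it almost to vanish while CD123-high cells stay positive. Use 2.5 µL each of IgG and TruStain FcX in 50 µL initially, and titrate the IgG. Incubate for 15 minutes at room temperature and stain without washing. Record cells that lose the signal as CD123-intermediate CD303-negative.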